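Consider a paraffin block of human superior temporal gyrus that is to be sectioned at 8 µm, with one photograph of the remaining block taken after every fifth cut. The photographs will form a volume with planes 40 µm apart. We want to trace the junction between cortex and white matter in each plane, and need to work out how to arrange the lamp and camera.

Each pixel sums surface reflection, light from exposed tissue and light from buried tissue. Viewed face-on, the third term contaminates boundaries. At Brewster's angle, arctan(n) ≈ 57° from normal for wax, the reflection is s-polarized, so an opposing camera with an s-passing polarizer isolates the surface. That reflection probably swamps the second term, however, leaving mainly knife marks.

Therefore, raise only the lamp a few degrees, retaining the polarizer. Contrast returns, sometimes with gray/white brightness reversed. Excessive offset restores the third term. This mechanism is unconfirmed, so compare offsets on one face and keep the clearest without show-through.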